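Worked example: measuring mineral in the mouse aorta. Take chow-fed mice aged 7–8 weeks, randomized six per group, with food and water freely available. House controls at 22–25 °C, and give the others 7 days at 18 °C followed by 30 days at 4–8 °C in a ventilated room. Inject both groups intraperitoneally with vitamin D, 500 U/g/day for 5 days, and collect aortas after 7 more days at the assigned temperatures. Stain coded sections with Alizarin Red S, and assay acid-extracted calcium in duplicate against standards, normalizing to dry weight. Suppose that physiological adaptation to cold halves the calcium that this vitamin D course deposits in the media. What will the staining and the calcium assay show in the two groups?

Alizarin Red S binds calcium in deposits and shows where they lie, while acid extraction recovers calcium from the whole specimen, including the small amount in normal tissue. Five doses totalling 2,500 U/g are a heavy vitamin D load, which should produce medial mineral well above that background. Without deposition, both groups would have essentially unstained media and similarly low calcium values.

Background calcium could compress the difference. As a rough illustration, if normal tissue contributes 1 unit and deposition adds 10, halving deposition gives 6 against 11. Hiding the effect would require the deposit to be small relative to background, which is unlikely at this dose. Calcium in residual hypercalcaemic blood is also minor in a rinsed vessel, and cannot produce discrete medial staining.

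The denominator deserves a thought as well, because cold alters the fat around the aorta, and retained fat adds dry weight with little calcium. To erase a twofold difference, however, specimens from cold mice would have to weigh about half as much for the same length of vessel. That is implausible when matching segments are stripped of fat in the usual way, and the sections provide a check that does not depend on weight.

Both readouts should therefore show less mineral in the cold-adapted mice. Controls should have red deposits along the medial elastic lamellae, while the cold group should have smaller or fewer deposits, with the staining still positive. Calcium per milligram of dry weight should be about half the control value, or slightly more because of background. Stained area need not fall by exactly half, since deposits are patchy and dense ones saturate the colour, so the staining establishes location and direction while the assay measures the size of the reduction.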